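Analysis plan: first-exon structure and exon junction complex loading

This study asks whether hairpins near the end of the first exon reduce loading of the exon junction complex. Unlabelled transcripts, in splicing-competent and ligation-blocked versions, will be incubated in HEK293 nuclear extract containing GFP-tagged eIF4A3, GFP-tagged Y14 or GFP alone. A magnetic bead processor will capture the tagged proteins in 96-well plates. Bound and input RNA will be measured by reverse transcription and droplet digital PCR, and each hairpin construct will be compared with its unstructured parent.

The primary endpoint will be recovery with 1% Empigen BB in the capture well and all wash wells, without crosslinking. Mild buffer alone could conceal a loading defect, because it also retains eIF4A3 that has only joined the spliceosome. Empigen releases that pool but leaves RNA-clamped eIF4A3–MAGOH–Y14 intact, so the indirectly bound Y14 remains a valid bait.

Recovery will equal (bound copies − GFP-only copies) ÷ input copies × input fraction assayed. Matched aliquots will be processed without Empigen, and the parent's spliced mRNA will establish detergent-related losses on this platform.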